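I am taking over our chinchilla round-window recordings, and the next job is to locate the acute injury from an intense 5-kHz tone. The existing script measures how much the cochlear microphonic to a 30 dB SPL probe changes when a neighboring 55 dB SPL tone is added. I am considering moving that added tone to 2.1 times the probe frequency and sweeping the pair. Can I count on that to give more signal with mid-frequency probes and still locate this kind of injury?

Subtraction shows only what the added tone suppressed, so the residual reports on that tone's place in the cochlea. With the tones adjacent, little is left to measure: about 18 dB below the probe-alone response at 4 kHz, possibly because local currents cancel. Keeping the old script would leave me less room above noise.

So the answer is yes. In chinchillas, the wider spacing gives about 10 dB more with a 4-kHz probe, and it locates acute mid-frequency trauma. It won't make the injury's drop any larger, and I couldn't promise the same localization for apical damage.

I will step the suppressor across the region I expect to injure, with the probe at the suppressor frequency divided by 2.1 and each tone in its own speaker. I'll subtract the responses as vectors, repeat each condition, and require baselines more than 6 dB above noise, estimated from half the difference between repeats. To avoid an octave error, I will change the script to plot losses against suppressor frequency.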